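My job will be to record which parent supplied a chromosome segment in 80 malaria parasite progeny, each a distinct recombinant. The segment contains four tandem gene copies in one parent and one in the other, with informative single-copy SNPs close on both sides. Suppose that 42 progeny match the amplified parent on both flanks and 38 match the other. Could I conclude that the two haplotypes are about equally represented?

Repeated sampling of one clone could distort the tally, but these are all distinct recombinants.

I am following an array by its neighbours, and arrays can change length while those neighbours stay the same. In trait mapping, that can hide a dosage effect, and I would need each offspring's copy count, tested within major-QTL genotypes.

Here, though, I am asked only about ancestry. A segment that has shrunk to one copy still came from the amplified parent and belongs in the same column.

So yes, I could. I'll use the flanking calls and report the proportion from each parent with a binomial confidence interval.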